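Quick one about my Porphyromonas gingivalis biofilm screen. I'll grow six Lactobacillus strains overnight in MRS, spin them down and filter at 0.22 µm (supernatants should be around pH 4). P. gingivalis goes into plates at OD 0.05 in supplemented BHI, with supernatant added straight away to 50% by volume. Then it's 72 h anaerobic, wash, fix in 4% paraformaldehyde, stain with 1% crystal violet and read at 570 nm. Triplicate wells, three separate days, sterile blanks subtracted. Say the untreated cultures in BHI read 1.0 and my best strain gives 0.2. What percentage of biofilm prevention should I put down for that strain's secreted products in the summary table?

I wouldn't put down a percentage for the secreted products yet. The arithmetic gives 80% less biofilm than in plain BHI, but that comparison also changes the medium and its pH.

Your treated wells have half the BHI and receive a large dose of lactic acid and MRS components, including acetate and Tween 80. BHI is only modestly buffered, so an equal volume of pH 4 supernatant will probably bring it to roughly pH 5 or below. P. gingivalis grows poorly below about pH 6.5, and you are exposing it from inoculation. Acidified medium alone could therefore give you 0.2, and your best strain may simply be the strongest acidifier.

Add wells with 50% uninoculated MRS, both as it comes and adjusted with lactic acid to match the supernatant. Also test neutralised supernatant against MRS at the same pH, and read culture turbidity before washing to separate growth inhibition from biofilm prevention. The neutralised comparison gives the percentage to report for activity beyond acidification.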